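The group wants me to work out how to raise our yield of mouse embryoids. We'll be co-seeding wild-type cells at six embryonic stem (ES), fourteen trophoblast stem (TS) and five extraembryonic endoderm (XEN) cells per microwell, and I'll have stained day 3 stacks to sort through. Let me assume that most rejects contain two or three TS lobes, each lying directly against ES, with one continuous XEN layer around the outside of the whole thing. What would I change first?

Cutting XEN would make sense if it were getting between the other lineages. An excess can wrap ES completely and deny TS any contact, sometimes at about ten XEN per structure. That figure is loose, and the effect isn't consistent across labs, which is why I need to read the contacts in our own stacks.

In the rejects I'm assuming, though, every TS lobe lies against ES and the XEN stays on the outside. Nothing is being excluded. Five XEN is making a normal coat, and lowering it would risk gaps without addressing the lobes.

This is the ordinary way for these structures to fail. Only about one in seven forms correctly from wild-type cells, chiefly because ES or TS gathers into more than one compartment. The appropriate change is to their cadherins. Overexpressing E-cadherin in ES and P-cadherin in TS, while leaving XEN wild type, raises the yield nearly threefold.

First I'll obtain or make those two lines and confirm the overexpression. Then I'll seed them with our present XEN, next to an entirely wild-type control. Both conditions will get six ES, fourteen TS and five XEN per microwell, mixed at the same time.

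I'll fix parallel samples after one day and after three, staining Oct4 for ES, Tfap2c for TS and Gata4 for XEN. For each structure I'll note the number of ES and TS compartments, whether they meet directly, and whether the coat is complete. That also lets me verify that contact holds with the new lines. To pass on day 3, a structure needs exactly one of each compartment, joined and enclosed by a XEN monolayer.

Even with the expected improvement, more than half will probably miss that standard, so I'll size the batches accordingly. XEN stays at five, and my effort goes into the ES and TS cadherins.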